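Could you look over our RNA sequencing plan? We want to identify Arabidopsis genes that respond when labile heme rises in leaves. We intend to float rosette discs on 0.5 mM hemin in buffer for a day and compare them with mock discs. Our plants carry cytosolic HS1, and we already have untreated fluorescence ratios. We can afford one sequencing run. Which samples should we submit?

Hemin versus mock is the customary comparison, but without surfactant it may not measurably raise even cytosolic heme, probably owing to weak uptake. Your gene list could then have little to do with intracellular heme.

Let the sensor choose your samples first.

1. Feed age-matched discs the precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for 24 hours in darkness.
2. In parallel, suppress synthesis with 0, 125, 250 and 500 µM gabaculine.
3. Include hemin and its vehicle. Its failure is known from Nicotiana benthamiana and other groups' findings vary, so check your own plants.
4. Compare summed EGFP/summed mKATE2 with each mock. Expect a decrease with ALA and an increase with gabaculine.
5. Sequence biological replicates of doses that clearly shift the ratio, together with their mocks.

These treatments also shift plastid and mitochondrial heme, while nuclear readings barely change, so you cannot assign the signal to one compartment. Both affect other tetrapyrroles too, so treat the responsive genes as candidates.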